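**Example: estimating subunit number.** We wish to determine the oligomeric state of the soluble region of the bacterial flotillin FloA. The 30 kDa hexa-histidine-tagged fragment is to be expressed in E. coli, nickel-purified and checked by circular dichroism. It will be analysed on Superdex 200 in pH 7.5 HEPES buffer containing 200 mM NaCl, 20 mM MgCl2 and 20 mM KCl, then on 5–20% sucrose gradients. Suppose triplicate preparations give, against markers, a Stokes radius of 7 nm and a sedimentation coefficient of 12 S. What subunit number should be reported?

Gel filtration measures hydrodynamic size, which depends on shape as well as mass. This deserves thought for a flotillin, because its coiled-coil region may make the particle elongated. Read against globular standards, a Stokes radius of 7 nm would suggest roughly 500–600 kDa, or up to twenty subunits, and would be an overestimate for an extended particle.

The sedimentation measurement removes that difficulty. Extra friction makes a particle appear larger on the column but slows it in the gradient, so the shape contribution cancels when the two values are multiplied. The Siegel–Monty relation is

M = 6πηN·Rs·s / (1 − v̄ρ),

where η and ρ are the viscosity and density of water at 20°C, N is Avogadro's number, and v̄ is the partial specific volume. The fragment is soluble and is run without detergent, so the usual protein value of 0.73 mL/g is appropriate. With Rs in nanometres and s in svedbergs, the expression becomes

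M ≈ 4,200 × Rs × s = 4,200 × 7 × 12 ≈ 353,000 Da.

Dividing by the mass of the tagged fragment gives 353/30, or 11.8 subunits.

We can check that this describes a reasonable particle. A compact, unhydrated sphere of that mass would have a radius of about 4.7 nm, so the frictional ratio is 7/4.7, or about 1.5. Globular proteins typically give 1.2–1.3, making this assembly moderately elongated, as would suit a coiled-coil protein.

Measurements calibrated against markers carry a combined uncertainty in mass of roughly 10–20%, equivalent to one or two subunits, so the number should be given as an estimate. The soluble region of FloA should be reported as an oligomer of about 350 kDa in this buffer, containing approximately 12 subunits.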